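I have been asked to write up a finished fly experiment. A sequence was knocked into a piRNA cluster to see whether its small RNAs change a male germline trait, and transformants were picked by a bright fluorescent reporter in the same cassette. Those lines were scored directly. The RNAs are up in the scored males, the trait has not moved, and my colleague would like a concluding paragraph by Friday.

I cannot write "no effect" while that reporter is still there. Its strong promoter might make the cluster yield RNAs that get sequenced but do nothing. Only one construct supports this worry, but checking is cheap. I will have the reporter cut out by Cre or editing, confirm the retained insert by PCR, and rescore and resequence beside background-matched parental and marked flies. The unmarked line decides. I also want the RNAs boosted from their native locus. If we try Kipferl loss, replicated testis sequencing must first show that boost in our scored genotype.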